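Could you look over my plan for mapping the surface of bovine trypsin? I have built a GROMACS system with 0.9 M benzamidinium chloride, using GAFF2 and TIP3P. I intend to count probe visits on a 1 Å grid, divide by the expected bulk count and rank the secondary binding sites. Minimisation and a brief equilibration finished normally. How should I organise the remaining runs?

The standard route is to go straight to production, trusting the positive charges to spread the probes out. That trust is unsafe for aromatic ions. At your ionic strength, the Debye length is roughly 3 Å, and the rings may stack. Your free concentration would then be below 0.9 M, and a clump resting on the protein could look like a hotspot.

Start with a pilot of the system as built. Measure cluster sizes and the radial distribution function between phenyl centres. If you find persistent stacks and a tall peak around 3.5–6 Å, add a chargeless virtual site at the centre of every phenyl ring. If mixing is already even, keep your topology.

Between these sites, apply U(r) = ε[(Rmin/r)^12 − 2(Rmin/r)^6], taking Rmin = 12 Å and ε = 0.0001 kcal/mol. In GROMACS units, that means σ = 1.069 nm and ε = 0.0004184 kJ/mol. Give the site's atom type zero Lennard-Jones parameters and put only the site–site pair in nonbond_params. This blocks stacking while leaving interactions with water and trypsin intact.

Rerun the pilot and make sure that the peak has gone and the tail is flat near one. These values come from protonated isoindoline in a single force field, so they are only a first guess for benzamidinium.

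Then try ten replicas of 20 ns, building the grids from the last 10 ns of each, provided mixing is complete by then. Make a separate map with acetonitrile. Where a site changes shape, cluster its side chains by RMSD and inspect the volume and width of the rarer states too. Wherever a crystal pose exists, try to recover it by docking to within 2 Å.

Be cautious about large sites, since the repulsion may exclude a second probe that would otherwise fit.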